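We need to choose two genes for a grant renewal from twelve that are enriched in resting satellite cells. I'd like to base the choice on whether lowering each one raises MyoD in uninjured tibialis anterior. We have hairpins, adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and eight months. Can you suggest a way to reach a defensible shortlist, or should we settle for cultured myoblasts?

Each MyoD score comes from whichever cells take up the hairpin, so their history shapes your shortlist. Cultured myoblasts are already activated and can't show what maintains rest in muscle. RCAS sounds unsuitable too, given its liking for dividing cells, but tail-vein injection labels enough satellite cells in your line's uninjured tibialis anterior to score.

The record across labs is mixed, and infection during quiescence is still only a possibility. Spend the first cohort on a few TVA-positive and TVA-negative mice. Give concentrated, titered control RCASBP(A)-mCherry daily for three days, from the third day after tamoxifen. Cover dosing and the next several days with continuous EdU, then count labeled Pax7+ cells three weeks after the third dose.

You need scorable numbers, dependence on TVA and mostly EdU-negative cells. If any is missing, change to a vector able to infect nondividing cells. If you have all three, screen against titer-matched scrambled virus, with tristetraprolin hairpins as a positive control, and shortlist the two confirmed knockdowns that most consistently raise MyoD.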